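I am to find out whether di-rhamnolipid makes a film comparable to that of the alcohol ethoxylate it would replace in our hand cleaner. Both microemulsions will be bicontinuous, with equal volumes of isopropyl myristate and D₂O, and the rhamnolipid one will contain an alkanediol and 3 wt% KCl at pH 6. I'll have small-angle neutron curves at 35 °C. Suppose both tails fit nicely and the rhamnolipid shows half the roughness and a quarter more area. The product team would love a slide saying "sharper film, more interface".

Above all, I must put the comparison on the correlation peaks. Low roughness and high area for the domain size are just what Porod fits give for this kind of di-rhamnolipid microemulsion, however good they look. The fit assumes one blurred step between D₂O and oil. Bulky hydrogenous sugar heads might add a third scattering level and produce both results, or the film might really be unlike an ethoxylate's. Two neat fits won't decide that, so they can't support the slide.

My first calculation, then, is a separate Teubner–Strey fit to each peak, giving the period d and correlation length ξ. The domain size is d/2. If either sample scatters strongly, I need to correct for multiple scattering so that an artificially low ξ doesn't pass for a difference between surfactants.

After that I'll subtract backgrounds and fit the tails with I = Kq⁻⁴exp(−q²t²). The area per volume follows from S/V = πφ(1−φ)K/Q, where Q is the invariant and my oil fraction φ is 0.5.

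Then I'll plot q⁴exp(q²t²)I against q for each. If the ethoxylate has a clean plateau, its t and S/V can be reported in the standard way. I expect a plateau for the rhamnolipid too under these conditions, but its t stays low and its S/V somewhat high regardless. Should the team later want a salt-free pH 8 version, a broad shoulder will replace the Porod region and I'll quote neither number.

Next comes the cross-check against 14φ(1−φ)/d, or 3.5/d here, using each sample's own period. Some of the extra area could simply go with smaller domains. If the rhamnolipid exceeds its estimate by more than fit and background uncertainty allow, it shares the known discrepancy. The prefactor is borrowed from ethoxylates, so I won't treat that estimate as the true area or adjust anything to match it.

The slide will compare d and ξ. The rhamnolipid's t and S/V go in a supporting table marked "apparent", and I'm striking "sharper film, more interface".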